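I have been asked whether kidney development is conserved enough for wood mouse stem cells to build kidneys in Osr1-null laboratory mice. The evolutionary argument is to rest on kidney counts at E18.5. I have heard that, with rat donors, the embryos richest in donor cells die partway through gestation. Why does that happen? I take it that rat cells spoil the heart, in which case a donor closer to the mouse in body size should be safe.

The deaths are real: in this host, strong rat chimeras are lost by about E14.5. My explanation is less secure. Heart defects accompany heavy rat contribution and are the leading suspect, but I cannot exclude a role for the Osr1 mutation, and nothing here shows that a smaller donor would escape.

That matters because rat cells build kidneys only once they exceed about 30–40% of the tail. If wood mouse cells behave similarly, E18.5 could leave me with weak chimeras lacking kidneys, and I would mistake embryo loss for evolutionary divergence.

I cannot borrow the rat numbers either. For each embryo I need viability, host genotype, kidney count and the donor fraction of the tail by flow cytometry. Plotting count against fraction for each genotype will show whether and where rescue begins, and comparing ages will show whether rescued nulls last. Missing kidneys among weak chimeras alone would settle nothing about conservation.

I will open a few litters at E13.5 and two at about E15.5, and book later dates only if rescued nulls are surviving.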